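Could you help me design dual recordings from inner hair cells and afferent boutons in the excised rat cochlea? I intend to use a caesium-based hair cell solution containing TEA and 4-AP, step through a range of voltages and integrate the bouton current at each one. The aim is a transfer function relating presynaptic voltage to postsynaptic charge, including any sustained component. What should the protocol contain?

Build a test of the inner hair cell's seal into the start and end of every voltage family. The reason comes from the young mouse crista, where stepping an unsealed hair cell pipette sometimes evokes calyx currents that pass for nonquantal transmission. That is not established for cochlear boutons, but your integral would count any such current as synaptic charge, so a graded output is insufficient evidence of a working pair. Caesium is not a proven safeguard.

With whole-cell cancellation and leak subtraction disabled, step 10 mV above and below −100 mV. Look for membrane capacity transients and a seal exceeding 100 MΩ. Total failure leaves roughly 10 MΩ and no membrane transients.

In unblocked cells, you would also require nonlinear voltage-gated currents in a raw series from −130 to 0 mV. Your 4-AP and TEA will suppress much of that current in well-sealed cells, so do not reject a cell for lacking it.

Construct each transfer function from families in which both the seal and the transients survived to the closing test.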